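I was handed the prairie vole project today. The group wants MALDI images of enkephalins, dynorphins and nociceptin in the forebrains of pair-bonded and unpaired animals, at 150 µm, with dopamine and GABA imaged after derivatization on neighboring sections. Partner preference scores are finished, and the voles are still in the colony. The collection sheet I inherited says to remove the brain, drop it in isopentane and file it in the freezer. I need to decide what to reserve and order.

My biggest decision comes in the first minute after decapitation. If I follow the sheet, I only put the peptidases on hold. They will digest peptides until the brain freezes and probably carry on when I thaw-mount. Quick hands will not solve that, so I need a conductive heat stabilizer to disable them irreversibly. That should buy me something like two- to sixfold more signal for many intact peptides, and it is my best chance of seeing nociceptin.

I will have the instrument waiting at 95 °C. Each brain goes into the holder whole and fresh. I will pull the vacuum for contact, pick the structure-preserving fresh-tissue program to limit squashing, and have heating under way within sixty seconds of decapitation, timed identically for paired and unpaired voles. I must not shorten the thickness-dependent cycle, or the core may stay active. Freezing and storage at −80 °C come afterward.

Will heat ruin the anatomy? I expect a slightly flattened, drier brain with little voids, which I can accept at 150 µm. If anyone wants much smaller pixels, I will check morphology first.

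The support for this is modest and comes from rats, so I want a vole pilot with snap-frozen controls. For each region I will divide substance P(1–9) by intact substance P. I need the fragment to go down and the parent to go up, since a general sensitivity gain would raise both.

For peptides, I can normalize by root mean square. For derivatized transmitters in heated tissue, that would leave ion suppression artifacts, so I will order deuterated standards with matching derivatization chemistry, spray them on and normalize to them. I should not judge success by dopamine, which may not change. GABA and some monoamine metabolites may read lower after heating, probably because unheated tissue overstates turnover.

I will reserve the stabilizer before setting any collection dates.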